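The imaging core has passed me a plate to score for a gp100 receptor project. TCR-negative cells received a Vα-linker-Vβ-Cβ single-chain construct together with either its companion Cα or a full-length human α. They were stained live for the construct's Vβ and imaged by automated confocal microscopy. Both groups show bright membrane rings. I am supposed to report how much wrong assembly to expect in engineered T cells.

These rings can't tell me, because almost any α lacking another partner will bring this construct out. I need wells where full-length β, from a different Vβ family, competes for α, and others with Cα added too. Only mispairing that persists should count against it. Since correct assembly also makes Vβ rings, I'll image multimer on a CDR3α mutant, first checking that with Cα it surfaces without binding. Multimer rings restored by intact parental α would then mean real Vα replacement, which I'd verify in primary cells.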